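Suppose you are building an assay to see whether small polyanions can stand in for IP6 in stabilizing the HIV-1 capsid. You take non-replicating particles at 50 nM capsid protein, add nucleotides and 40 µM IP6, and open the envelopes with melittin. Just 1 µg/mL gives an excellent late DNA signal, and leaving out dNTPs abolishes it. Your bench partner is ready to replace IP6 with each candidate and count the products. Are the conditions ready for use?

Not yet, because you haven't shown that the reaction fails without IP6. It is tempting to think that once nucleotides get in, packaged IP6 leaks away and the capsid collapses. Yet below about 2.5 µg/mL melittin at this input, unsupplemented particles can still make late DNA, perhaps nearly as much as supplemented ones. A useless candidate could look like a perfect substitute. Membrane clinging to the core may be responsible.

So set up pairs of tubes, one with 40 µM IP6 and one with none, at 1, 2.5, 5, 10 and 20 µg/mL melittin. Keep everything else constant, and include controls omitting melittin or dNTPs. Give them 16 hours at 37°C and measure early and late DNA. Within each pair, divide supplemented late copies by unsupplemented late copies. When the latter reach background, your ratio is a minimum estimate.

Work where the ratio reaches a high plateau while the supplemented reaction remains productive. A sensible first guess is 10 µg/mL. The evidence for the cutoff is only qualitative, so repeat this check when your melittin lot or particle preparation changes.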